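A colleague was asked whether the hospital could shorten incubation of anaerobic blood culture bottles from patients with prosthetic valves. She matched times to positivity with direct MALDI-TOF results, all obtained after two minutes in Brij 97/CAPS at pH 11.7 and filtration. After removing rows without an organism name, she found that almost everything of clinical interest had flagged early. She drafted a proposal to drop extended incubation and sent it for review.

Most people would begin as she did, by plotting detection times for the named organisms. That works only if the chance of getting a name is unrelated to growth speed.

Here it may be closely related. Cutibacterium acnes grows slowly and can infect prosthetic valves, and this preparation can miss it entirely. Despite its sturdy Gram-positive wall, it is reportedly lysed by the buffer and lost at the filter, as often happens to Neisseria meningitidis. Deleting unnamed rows may have removed the very cases that justify longer incubation. I recommend these revisions.

1. Restore all positive bottles and assign names from subcultures of untreated broth, including anaerobic plates. This matters most. Re-extracting the filtered material cannot bring back what washed away.
2. For each species, divide correct direct identifications by subculture-confirmed bottles. This exposes gaps hidden by the overall success rate.
3. Recalculate the share of clinically significant episodes first detected after the proposed cutoff, using colony names and chart review. List bottles lacking a subculture as unknown.
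4. Check the preparation locally, because the lysis explanation is weakly documented and not all laboratories see the same losses. Seed blood-containing bottles with each important valve pathogen, include Escherichia coli as a positive control, and verify that the colonies identify. Success with staphylococci cannot vouch for other Gram-positives.
5. Where a species fails consistently, expose matched blood-free portions to buffer or saline, then filter and compare their spectra. Count retained cells under the microscope, since viability is unnecessary for identification, and divide the buffer count by the saline count. A low ratio with failure only after buffer calls for different chemistry or colony identification. Do not extend the lysis time.

Extended incubation should continue until the corrected analysis shows what an earlier cutoff would miss.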